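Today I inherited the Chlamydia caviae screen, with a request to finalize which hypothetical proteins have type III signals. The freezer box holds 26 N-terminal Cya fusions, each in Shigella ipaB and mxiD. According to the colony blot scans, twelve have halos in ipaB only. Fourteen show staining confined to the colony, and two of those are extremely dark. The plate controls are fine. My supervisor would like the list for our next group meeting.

What catches my eye is that fourteen calls would rest solely on a missing halo. Staining tells me that those fusions are made, but secretion can still go unseen on a plate. In a promising candidate set, many of them could be real, so I will take all fourteen into liquid culture.

I need exponential cultures of both strains, split into pellets and supernatants, with the latter concentrated about 25-fold. After probing for Cya, I will reprobe every construct for cAMP receptor protein, which must stay with the cells, and IpaD, which ipaB must release.

The two dark ones could fool me in the opposite direction, because a very abundant protein may leave a trace in concentrated medium. I will therefore compute (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands, with c as the supernatant-to-pellet ratio of culture volumes loaded. If c is 25, equally dark bands mean only about 4% release. Lacking a validated cutoff, I need known positive and negative fusions alongside.

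I will accept a clear, ipaB-specific share, score absence or a mere trace from an abundant fusion as negative, and leave control failures or mxiD release open.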